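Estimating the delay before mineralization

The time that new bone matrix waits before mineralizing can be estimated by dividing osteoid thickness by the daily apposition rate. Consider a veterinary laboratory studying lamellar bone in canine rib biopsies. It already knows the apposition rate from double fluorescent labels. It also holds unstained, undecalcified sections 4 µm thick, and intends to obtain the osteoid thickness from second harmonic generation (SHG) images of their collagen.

The estimate depends on finding the inner boundary of the osteoid, which requires a mineral map of the section used for SHG. Intuition assigns the strongest signal to densely fibrillar bone. In such sections, however, deep osteoid is expected to be brighter despite containing far fewer fibrils. Molecular order is enough to generate SHG, and mineral may reduce the signal from bone. Assigning the bright band to bone removes roughly 8 µm from the seam. At 1 µm per day, that shortens the delay by about eight days.

First, image seam and bone in a single field, with excitation at 910 nm and detection at 450–460 nm. Choose a gain that leaves the osteoid unsaturated.

Second, map that section by backscattered electrons or by calcium and phosphorus. Serial sections differ too much to substitute.

Third, superimpose the images using osteocyte lacunae. Tissue outlines are unreliable because high-energy backscatter may not show osteoid. The bordering band with SHG and little mineral is provisionally deep osteoid.

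Fourth, rotate crossed polarizers. The deep layer has birefringent bands continuous with the lamellae, whereas any superficial layer lacks birefringence. Goldner trichrome on a neighboring section can show the deep layer in red and fibrillar regions in blue-green.

Fifth, compute (osteoid intensity − background)/(bone intensity − background) for adjacent, similarly oriented lamellae, treating the roughly 10 µm calcium gradient separately. The value should exceed one.

Sixth, assess fibrils independently. Transmission electron microscopy should show few in the deep layer. A missing 67 nm X-ray reflection is inconclusive alone, because mineral strengthens that reflection.

Finally, measure from the mineral front to the outer osteoid surface, including both layers, and divide by the apposition rate.

The brightness pattern has little evidence behind it so far, and should be confirmed in each animal. Some forming surfaces lack a deep layer, and the ordering cannot be assumed in woven bone, thick specimens or decalcified tissue.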